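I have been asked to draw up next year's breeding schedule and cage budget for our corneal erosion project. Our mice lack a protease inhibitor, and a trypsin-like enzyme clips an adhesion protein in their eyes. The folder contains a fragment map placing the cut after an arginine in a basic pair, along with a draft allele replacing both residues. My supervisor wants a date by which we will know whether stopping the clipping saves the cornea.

A rushed schedule would send that draft straight into the disease cross and count continued erosion as proof that clipping is irrelevant. Yet two substitutions could wreck adhesion and erode the cornea by themselves, for little extra resistance.

I will therefore budget for a line in which only P1, the arginine immediately ahead of the cut, becomes glutamine. A second substitution stays a contingency, needed if corneas from inhibitor-deficient knock-ins still contain plenty of fragment.

The expense I cannot trim is validation in animals. Good staining, normal abundance and intact dimers can all accompany a protein that barely works. I need cages for homozygotes with the inhibitor intact, wild types, adhesion protein knockouts and enzyme knockouts, all followed for survival, histology and measured dye uptake. If my line tracks the adhesion knockout, the cross is off. If it tracks the enzyme knockout, ordinary clipping probably has a job to do.

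The design has support from just one protein, and mine may still be partly impaired. I will set the scoring date once I find an age when disease is evident but the knock-in alone looks healthy.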